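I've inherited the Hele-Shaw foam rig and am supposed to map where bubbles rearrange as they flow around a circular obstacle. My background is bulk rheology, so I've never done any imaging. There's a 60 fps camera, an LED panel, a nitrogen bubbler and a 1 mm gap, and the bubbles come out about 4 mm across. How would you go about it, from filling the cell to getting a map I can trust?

I'd track bubbles and count neighbour swaps (T1 events). Level the cell, prewet it with 1% dish soap and 10% glycerol in water, then bubble in a single layer moving at about 5 mm/s. Backlight through a diffuser, lock focus and exposure (about 2 ms), and aim for 30 pixels per bubble. Photograph a ruler and the empty cell, then film several minutes of steady flow.

Divide out the background, segment with scikit-image and link with trackpy. Count a T1 when two bubbles separate and their two shared neighbours touch for several frames, excluding bursts. Bin events in squares two bubbles wide, dividing by total bubble observation time.

Before trusting the map, check fifty events by eye, scan a clip for misses and compare independent runs. A hundred events per bin gives roughly 10% uncertainty.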